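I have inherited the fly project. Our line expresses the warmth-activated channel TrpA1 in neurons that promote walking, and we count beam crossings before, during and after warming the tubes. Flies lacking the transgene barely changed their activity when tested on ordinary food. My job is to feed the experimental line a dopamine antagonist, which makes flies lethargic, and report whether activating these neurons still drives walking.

What would a rise prove? Every fly senses warmth, and lethargic flies might react to it differently. The ordinary-food controls cannot tell me, so I need to measure that myself.

I will warm both genotypes identically, on drug and on vehicle, and calculate warm minus baseline crossings per minute. Then I will subtract the drugged controls' mean change from the drugged experimental flies' mean change. Only a confidence interval above zero lets me say that the effect survives. Otherwise, I could be crediting the neurons for walking caused by warmth alone.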